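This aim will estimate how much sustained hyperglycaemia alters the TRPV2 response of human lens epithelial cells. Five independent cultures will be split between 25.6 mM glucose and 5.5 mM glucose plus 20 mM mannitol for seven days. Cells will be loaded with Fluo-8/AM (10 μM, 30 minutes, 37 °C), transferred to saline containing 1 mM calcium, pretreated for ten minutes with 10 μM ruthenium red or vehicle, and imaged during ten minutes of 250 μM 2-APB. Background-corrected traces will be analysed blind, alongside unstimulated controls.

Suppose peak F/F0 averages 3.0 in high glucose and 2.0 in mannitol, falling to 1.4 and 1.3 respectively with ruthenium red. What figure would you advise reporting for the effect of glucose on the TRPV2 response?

Let's first isolate what ruthenium red removes. We have 3.0 minus 1.4, or 1.6, in high glucose, and 2.0 minus 1.3, or 0.7, in mannitol. Their ratio is about 2.3. Dividing the raw peaks gives 1.5, but that leaves in both resting fluorescence and the blocker-resistant response.

Could 2-APB be releasing stored calcium and triggering store-operated entry instead? At 250 μM it is well above the few tens of micromolar that inhibit store-operated entry, and it also inhibits IP3 receptors. Any store leak should largely survive a brief exposure to poorly permeant ruthenium red. The surviving responses differ by only 0.1, against a total gap of 1.0, so stores are an unlikely explanation. However, TRPV1 and TRPV3 share this activator and blocker, so we haven't singled out TRPV2.

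Next, does the dye run out of range? Taking a dissociation constant of roughly 400 nM and resting calcium of roughly 100 nM, we start at 20% occupancy, with a ceiling near an F/F0 of 5. Our peaks sit at about 60% and 40% occupancy, so they are compressed but not clipped. They would correspond to roughly 600 and 270 nM, against 155 and 140 nM with blocker, giving a calcium ratio nearer 3.5. That estimate depends heavily on resting calcium, which we haven't measured in either group, so we should keep our claim in fluorescence units.

We would report an approximately 2.3-fold increase in the ruthenium red-sensitive, 2-APB-evoked fluorescence response (1.6 versus 0.7 F/F0 units), with an interval from the five paired cultures. This is consistent with an enhanced TRPV2 response beyond any osmotic effect. A fold change in calcium itself would need calibration, and firm attribution to TRPV2 would need a knockdown.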